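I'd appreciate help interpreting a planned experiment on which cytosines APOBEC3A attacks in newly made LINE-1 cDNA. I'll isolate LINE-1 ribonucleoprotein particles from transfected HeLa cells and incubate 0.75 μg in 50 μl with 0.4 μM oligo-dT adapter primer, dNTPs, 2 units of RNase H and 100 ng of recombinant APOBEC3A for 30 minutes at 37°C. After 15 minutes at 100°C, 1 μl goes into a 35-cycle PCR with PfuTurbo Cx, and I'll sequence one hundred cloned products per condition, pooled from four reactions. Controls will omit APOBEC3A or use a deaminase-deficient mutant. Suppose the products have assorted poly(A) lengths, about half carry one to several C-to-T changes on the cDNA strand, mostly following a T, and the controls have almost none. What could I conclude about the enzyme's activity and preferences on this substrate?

ORF2p in the particles extends your adapter primer along LINE-1 RNA. RNase H then removes RNA from the hybrid, exposing the single-stranded DNA that APOBEC3A prefers. PfuTurbo Cx reads through the resulting uracils, so each deamination is recorded as C-to-T on the cDNA strand. Heating and PCR can also introduce changes, but your nearly clean controls share those steps.

With 1 μl of template and 35 cycles, I would consider whether the clones are copies of just a few cDNAs. That would produce a few recurring sequences with identical edits and similar tails. You instead have four pooled reactions, assorted poly(A) lengths and varying numbers of edits. Slippage can alter tail length somewhat, but together these features point to many independent molecules. An occasional duplicate would barely shift the frequency, and would not systematically favour one neighbouring base.

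You can conclude that APOBEC3A deaminates newly made LINE-1 cDNA in vitro, that the changes require its catalytic activity, and that it favours cytosines in 5′-TC, consistent with its known specificity. About half of the recovered molecules are edited under these conditions, some at several positions. Report edits per cytosine sequenced, and express the preference as the fraction of available TC sites edited compared with AC, GC and CC sites. With one hundred clones, the edited proportion has a sampling uncertainty of roughly ten percentage points either way.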